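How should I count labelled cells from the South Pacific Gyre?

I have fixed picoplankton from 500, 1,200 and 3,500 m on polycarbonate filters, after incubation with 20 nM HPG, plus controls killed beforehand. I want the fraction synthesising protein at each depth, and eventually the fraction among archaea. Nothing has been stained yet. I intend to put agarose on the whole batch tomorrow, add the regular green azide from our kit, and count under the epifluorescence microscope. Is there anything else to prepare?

Hold off on the agarose, and order Alexa Fluor 488 picolyl azide. Your cells will carry very little HPG, so your answer depends on separating a weak glow from its surroundings. Staining through agarose gives about twice the background, possibly because the gel holds dye. Regular azide can cost you half your positives, whereas the picolyl version binds copper and clicks more efficiently.

Cut sectors from the bare filters, killed ones included. You should not need enzymes to get the dye in. Make the copper click mixture fresh, with the picolyl azide at 5–10 µM, and give each sector 300 µl for half an hour in darkness at room temperature. Using 10 µM adds a little brightness but hardly any counts. Rinse three times in roughly 20 ml of ultrapure water and dry for 10 minutes at 37 °C.

For archaeal CARD-FISH, this is the moment to embed in 0.1% low-melting agarose, followed by permeabilisation and hybridisation. Test that combination on spare sectors for loss of cells or fluorescence, because it is not established as a whole.

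Next, get the cells off the membrane, since glass has about a third of its background. Put the sector face down on a slide thinly coated with 3% gelatine, allow it to dry, and peel. Avoid freeze transfer, which can lose half or more. Compare counts before and after, and look at what stayed on the filter, as fragments can add 10–20% to your total.

Record 800 or more DAPI cells per replicate. Begin near two seconds of exposure, check saturation, and keep the chosen setting throughout. A positive needs both signals and must exceed a cutoff passed by under 2% of killed cells. For individual activity, multiply mean grey value by signal area and divide by incubation hours.

Replication behind these gains is sparse, so compare preparations on one sample yourself. Treat your 3,500 m value as a likely underestimate, because even this chemistry tends to miss cells below 2,000 m.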